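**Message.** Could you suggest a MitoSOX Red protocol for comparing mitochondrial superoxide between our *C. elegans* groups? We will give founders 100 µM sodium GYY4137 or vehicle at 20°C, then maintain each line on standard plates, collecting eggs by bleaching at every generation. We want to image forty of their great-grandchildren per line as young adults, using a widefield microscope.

**Reply.** With any indirect readout, I ask whether the treatment could change the amount of material that produces the signal. Removing certain cofactors, for instance, can boost an introduced protein's production and possibly disguise its weaker grip on chromosomes. With GYY4137, the concern is that it can quench MitoSOX on a shared plate, making worms look nearly free of superoxide.

But quenching needs donor and dye to meet. Your exposure ends generations before staining, and the measured animals never touch a treatment plate, so ordinary staining is appropriate.

Put synchronized larvae of the final generation on seeded plates with 10 µM MitoSOX, calculated over the whole plate volume. Grow them in darkness, give the young adults an hour on dye-free seeded plates, and image the terminal pharyngeal bulb at identical settings.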